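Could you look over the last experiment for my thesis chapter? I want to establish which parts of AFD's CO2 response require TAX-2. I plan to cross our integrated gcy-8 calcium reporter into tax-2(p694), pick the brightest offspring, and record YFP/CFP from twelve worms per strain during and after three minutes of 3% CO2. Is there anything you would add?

Add the null, tax-2(ot25). The promoter allele p694 boosts AFD's late rise while the null lacks it, so your design would miss that requirement.

Save and genotype the faint offspring, because losing tax-2 lowers gcy-8 activity. Give these longer exposures, with wild type imaged identically.

Neither mutant is wholly unresponsive, so calculate three fractional ratio changes. For the dip, compare 10–30 seconds after onset with 30–10 before. For the rise, compare the pulse's last 30 seconds with the 30 preceding onset. For the spike, compare 8–16 seconds after removal with 16–8 before.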